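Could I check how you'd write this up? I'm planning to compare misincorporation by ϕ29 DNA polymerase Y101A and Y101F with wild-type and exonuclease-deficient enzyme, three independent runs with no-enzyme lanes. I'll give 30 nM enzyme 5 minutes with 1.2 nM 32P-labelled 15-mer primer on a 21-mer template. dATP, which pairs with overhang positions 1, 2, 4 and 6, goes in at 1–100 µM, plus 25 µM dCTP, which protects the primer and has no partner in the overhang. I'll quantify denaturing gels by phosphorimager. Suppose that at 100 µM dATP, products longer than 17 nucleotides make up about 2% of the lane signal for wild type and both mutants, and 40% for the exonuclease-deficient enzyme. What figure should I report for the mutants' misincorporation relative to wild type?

I'd report about 1-fold for both mutants, meaning no detectable change in stable misincorporation relative to wild type at 100 µM dATP.

Correct insertion at positions 1 and 2 takes the primer to 17 nucleotides. Position 3 has no matching nucleotide available, so anything longer has acquired and kept an error, and 2% divided by 2% gives 1. Could 2% simply mean that the assay can't reveal errors? The exonuclease-deficient enzyme reaches 40%, roughly 20 times higher, so there is plenty of room to see a substantial proofreading defect, and neither mutant shows one.

I say "stable" because these bands reflect the net outcome of misinsertion, excision and mismatch extension over five minutes, so the figure isn't an error rate per nucleotide. Subtract the no-enzyme background, calculate the ratio within each run, and give the mean and spread of the three, since small differences around 2% will be hard to resolve. You could write, "Y101A and Y101F showed wild-type levels of stable misincorporation (about 2%), compared with 40% for the exonuclease-deficient enzyme."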